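A hasty reader would say that the microglia with the least cytochrome c in their cytosol have the least damaged mitochondria. Yet these brain immune cells, when exposed to amyloid beta, probably export the leaked protein in vesicles. A line that exports briskly can look healthiest while leaking most.

Likewise, fly cells given the actin inhibitor Latrunculin A can hold as much fluorescent dextran as controls after prolonged labelling. The drug slows both uptake and release, and it takes a pulse of about a minute to expose the defect. In each case, an amount has been mistaken for a rate.

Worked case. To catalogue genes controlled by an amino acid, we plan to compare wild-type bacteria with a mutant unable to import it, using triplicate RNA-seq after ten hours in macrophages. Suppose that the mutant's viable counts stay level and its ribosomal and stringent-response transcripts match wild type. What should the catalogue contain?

The only sign that the mutant is active is how much RNA it holds, and contents can stay constant while traffic dwindles. The normal transcripts correspond to the normal dextran signal, although RNA decay need not have slowed: sequencing reports proportions, which conceal a general decline. If the mutant is quiescent, expect mostly decreases, concentrated in whatever wild type induces, such as iron-regulated genes. These would be miscatalogued as targets of the amino acid.

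Normal ribosomal and stringent-response transcripts do not show that a mutant can still induce genes. Give both strains an anhydrotetracycline-inducible fluorescent reporter, verified in culture. Pulse separate wells with 300 ng/mL for two hours, at one and ten hours, alongside vehicle controls and viable counts. If living mutants respond early but not late, while wild type still responds, attribute the list to quiescence.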